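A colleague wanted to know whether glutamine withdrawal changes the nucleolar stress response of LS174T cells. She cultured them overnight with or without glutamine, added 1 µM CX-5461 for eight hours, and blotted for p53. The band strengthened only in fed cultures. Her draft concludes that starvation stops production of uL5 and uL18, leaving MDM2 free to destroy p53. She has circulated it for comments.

The conclusion assumes that the drug depleted pre-rRNA in the starved cultures, which was never measured. At 1 µM, it can fail to do so when glutamine is absent. The translation argument is also doubtful, because uL5 and uL18 synthesis persists under glutamine withdrawal. Why the cells resist the drug remains unknown.

She should repeat the experiment with vehicle, 1 µM and 10 µM in each medium, ideally with doses in between. Every p53 sample needs a matching pre-rRNA measurement by RT-qPCR across the 5′ external transcribed spacer, with starved samples normalised to starved vehicle and fed to fed. An MDM2 inhibitor will show whether p53 can still accumulate.

If the higher dose brings back both the RNA decline and the p53 increase, her original treatment was insufficient. That outcome is plausible, although support comes only from limited colorectal culture work. Calling it nucleolar stress would also require γH2AX and uL5/uL18 knockdown controls, given the drug's topoisomerase II activity. A downstream defect becomes worth pursuing only if pre-rRNA declines and p53 still fails to respond.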